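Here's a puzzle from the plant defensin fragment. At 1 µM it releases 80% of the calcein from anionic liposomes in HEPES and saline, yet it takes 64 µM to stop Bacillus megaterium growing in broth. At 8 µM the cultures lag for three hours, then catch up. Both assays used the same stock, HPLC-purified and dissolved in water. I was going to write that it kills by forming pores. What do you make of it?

I'd hold off on pores. Your data show that the fragment permeabilizes model membranes and inhibits growth, but leakage can also reflect detergent-like disruption, and neither assay measures killing.

My best bet is that little peptide stays available in culture. Recovery at 8 µM suggests proteolysis, since B. megaterium secretes proteases, or sequestration by cells while survivors regrow. Broth components and divalent cations may also weaken binding. Liposomes are an easier target anyway, with no cell wall and often more anionic lipid.

Start with viable counts at 8 and 64 µM over six hours, sampling closely in the first hour. A drop and rebound means partial killing, while a plateau suggests arrest. Alongside, incubate peptide in fresh broth, cell-free spent broth and culture for three hours, then run LC-MS. Cleavage products indicate proteolysis, which an all-D version should resist. Loss only with cells, without fragments, suggests binding, so the MIC should fall with a smaller inoculum.

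Then compare SYTOX Green uptake in HEPES saline with and without broth, using melittin as a positive control. Suppression by broth implicates the medium. Rapid uptake that tracks killing supports a membrane mechanism, though pores would need dextran size-selectivity or conductance evidence.

For now, write: "The fragment permeabilizes anionic liposomes and inhibits B. megaterium growth at 64 µM."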